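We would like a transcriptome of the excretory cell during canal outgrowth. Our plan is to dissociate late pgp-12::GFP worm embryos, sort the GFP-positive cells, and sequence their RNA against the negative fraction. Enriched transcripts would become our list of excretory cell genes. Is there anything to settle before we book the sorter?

Existing pgp-12 reporters mark other embryonic tissues besides the excretory cell, as do glt-3 reporters, so your gate could collect a mixture. The extra signal might come from elements within the promoter fragments or from multicopy transgenes.

Image intact embryos of your line at every stage you will harvest. If other cells fluoresce, drive GFP from the 785 bp upstream of the T28H11.8 start codon, which is active by threefold and detectable only in the excretory cell. Inspect that line too, then book the sorter for whichever strain labels that cell alone.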